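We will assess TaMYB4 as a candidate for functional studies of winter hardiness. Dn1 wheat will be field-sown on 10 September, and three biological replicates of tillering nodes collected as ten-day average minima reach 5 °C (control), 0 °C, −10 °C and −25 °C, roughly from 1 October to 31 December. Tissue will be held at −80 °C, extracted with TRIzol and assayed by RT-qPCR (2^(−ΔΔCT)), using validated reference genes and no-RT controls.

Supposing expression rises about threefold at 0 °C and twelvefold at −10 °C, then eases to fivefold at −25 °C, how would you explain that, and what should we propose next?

An autumn field series follows natural hardening, during which day length, plant age and vernalization change along with temperature. These factors, or differences in collection hour and plot position, could contribute to the pattern. To erase the association with hardening, however, sampling differences would have to generate most of a twelvefold change. That is unlikely for the same tissue collected from the same plots at a consistent hour. A seasonal contribution is more plausible, but it would leave the gene a reasonable candidate, because winter hardiness itself depends on seasonal cues.

The temperature labels also need care. Tillering nodes lie below the soil surface, sometimes under snow, so an air minimum of −25 °C probably corresponds to considerably warmer tissue. This prevents assigning an exact induction temperature, but does not alter the measured rise and fall. With validated references, a general decline in RNA is also a poor explanation for the late decrease, since the assay measures relative abundance.

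The likeliest reading is that TaMYB4 is induced as cold acclimation proceeds, peaks during the further hardening that accompanies early freezing, and remains elevated in midwinter. The easing to fivefold fits a shift from building protection to maintaining it in largely dormant tissue. Regulation of phenylpropanoid metabolism or other protective pathways is a reasonable hypothesis for this MYB, although expression alone cannot establish function.

TaMYB4 therefore merits functional study. The next proposal should include a chamber cooling series with age-matched warm controls, fixed photoperiod and recorded crown temperatures, to isolate the contribution of cold. Overexpression and knockout or silencing of the wheat homoeologues should then be assessed by survival, regrowth and electrolyte leakage after freezing. If tolerance changes, transcript profiling and promoter-binding assays can identify the targets.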